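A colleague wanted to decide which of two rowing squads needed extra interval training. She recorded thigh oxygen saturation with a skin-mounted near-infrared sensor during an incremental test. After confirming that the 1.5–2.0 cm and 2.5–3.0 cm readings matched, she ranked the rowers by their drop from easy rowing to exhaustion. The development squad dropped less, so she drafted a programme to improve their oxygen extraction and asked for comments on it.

The ranking needs checking first. Even in lean rowers, millimetres of fat can shrink the drop similarly at both spacings, although the calculation largely cancels skin pigment. Measure adipose thickness under the sensor and fit drop = a + b × thickness for each spacing, with a confidence interval for b. A negative slope suggests dilution, though sex and fitness could contribute. Higher total hemoglobin at the longer spacing also suggests layering. If drops depend on thickness, compare the squads with thickness in the model before prescribing anything. Their apparent extraction deficit could partly reflect the tissue covering the muscle.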